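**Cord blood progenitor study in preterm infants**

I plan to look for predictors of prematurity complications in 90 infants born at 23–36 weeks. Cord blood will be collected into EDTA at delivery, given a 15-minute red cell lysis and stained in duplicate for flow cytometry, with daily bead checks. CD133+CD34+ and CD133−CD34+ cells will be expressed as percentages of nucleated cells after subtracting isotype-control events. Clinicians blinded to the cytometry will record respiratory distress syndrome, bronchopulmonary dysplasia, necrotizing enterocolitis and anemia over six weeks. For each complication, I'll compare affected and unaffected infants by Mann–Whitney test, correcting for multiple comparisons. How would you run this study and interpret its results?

The main difficulty is the range of 23–36 weeks. Circulating CD34+ progenitors are generally more frequent earlier in gestation, and all four complications become much more common with earlier birth. Affected infants will therefore be younger and will tend to have higher progenitor percentages even if the cells say nothing further about their prognosis. Blinding, bead checks and multiple-comparison correction cannot remove this confounding, and Mann–Whitney tests cannot adjust for it.

I would keep the duplicate staining and blinded assessment, adding CD45, a viability dye and counting beads. Absolute counts help because nucleated red cells vary greatly among preterm infants and can survive lysis, changing the denominator. I would also extend follow-up to at least 36 weeks postmenstrual age for bronchopulmonary dysplasia, since six weeks takes a 24-week infant only to 30 weeks.

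For each complication, I would fit a logistic model containing gestational age as a continuous variable, then test whether adding the progenitor measurement improves prediction, with cross-validation and correction for multiple tests. Ninety infants will support few covariates, and necrotizing enterocolitis will probably yield too few cases for more than description.

Expect unadjusted differences, and expect them to shrink or disappear after adjustment. Treat a progenitor population as a candidate predictor only if it adds information beyond gestational age, and confirm it in a separate cohort.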